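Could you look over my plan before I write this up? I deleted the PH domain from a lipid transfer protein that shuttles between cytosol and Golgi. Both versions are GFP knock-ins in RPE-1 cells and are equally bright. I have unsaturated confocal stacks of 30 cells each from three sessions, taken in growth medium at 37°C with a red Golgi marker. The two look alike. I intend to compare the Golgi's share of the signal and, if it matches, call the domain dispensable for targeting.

Your plan is sound. Similar images can mislead after fixation and permeabilization, which may wash away cytosolic protein or erase real targeting. Reports vary, so processed samples need checking against living ones. Your cells were alive in growth medium, with both pools intact, so go ahead.

Subtract background, mask the Golgi from the red channel, and divide the GFP inside the mask by whole-cell GFP. Compare the versions across sessions. If their shares agree closely, report that the PH domain is dispensable for Golgi targeting under these conditions.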